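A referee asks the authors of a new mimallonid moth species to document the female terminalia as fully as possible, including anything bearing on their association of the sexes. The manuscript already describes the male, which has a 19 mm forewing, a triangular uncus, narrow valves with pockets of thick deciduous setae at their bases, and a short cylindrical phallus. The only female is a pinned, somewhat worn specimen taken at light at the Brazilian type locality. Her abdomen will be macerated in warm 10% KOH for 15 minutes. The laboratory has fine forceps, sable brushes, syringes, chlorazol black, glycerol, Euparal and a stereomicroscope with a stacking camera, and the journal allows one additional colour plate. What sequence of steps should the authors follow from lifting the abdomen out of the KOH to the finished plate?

The usual course is to rinse, brush clean, stain, mount and photograph, so I need to consider whether any of that loses something the referee wants. Fifteen minutes in warm KOH is ordinary treatment, and external wear should not affect the internal cuticle. Flattening under a coverslip can distort the ostial region, but photographing in glycerol first solves that.

The association is the weaker point, since capture at the type locality shows only that she flew there. The male has thick deciduous setae at his valve bases, and setae that detach could be left on or in a female during mating. A worn female may well have mated, and cuticular setae should survive KOH. Routine cleaning assumes that loose hairs are her own debris, so an immaculate slide could cost the authors their only physical link to the male. I cannot predict that setae are present, but looking takes minutes. A match would support the association without proving it, as relatives may have similar setae, while absence would say nothing.

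I am confident, then, in this order. They should lift the abdomen into a clean dish of water, let it rinse passively, and photograph the terminalia before any brushing or flushing, especially around the ostium. Next they should open the pelt laterally, free the genitalia with the bursa intact, and inspect the ductus and corpus bursae through their walls. Any thick setae should be photographed in place, then retained and compared with the male's pocket setae and her own vestiture at equal magnification. Only then should they clean gently, stain lightly with chlorazol black, and take ventral, dorsal and lateral stacks in glycerol. Rinsing, dehydration through ethanol and mounting in Euparal follow. The plate should combine those three views, the whole bursa and, if found, the lodged setae beside the male's, all with scale bars.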